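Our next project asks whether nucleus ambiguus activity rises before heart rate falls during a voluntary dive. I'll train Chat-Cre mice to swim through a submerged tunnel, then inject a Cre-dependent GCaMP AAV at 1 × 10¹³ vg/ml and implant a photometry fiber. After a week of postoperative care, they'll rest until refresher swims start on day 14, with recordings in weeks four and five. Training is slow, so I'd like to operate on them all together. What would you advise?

Try a tenfold dilution of your virus in a few untrained Cre-positive mice first, and watch them daily for the full five weeks. AAV in the ventrolateral medulla can cause sudden toxicity two to three weeks after injection, just as your animals would be returning to the water. A good first week does not show that they tolerate the dose. The warning comes from bench experience, with no known cause or established safe titer.

Inject at 1 × 10¹² vg/ml and implant fibers as planned. Log weight, breathing and activity against preset humane endpoints. In weeks four and five, confirm that you can record calcium transients, since photometry depends on live fluorescence. Then stain the medulla to assess expression and neuron survival.

Should mice sicken late or lose neurons, try less virus, a new lot or a different promoter. Should healthy mice give no signal, inspect injection and fiber placement before raising the dose. With healthy mice and usable signals, move on to the trained animals, checking each one daily and before every swim.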